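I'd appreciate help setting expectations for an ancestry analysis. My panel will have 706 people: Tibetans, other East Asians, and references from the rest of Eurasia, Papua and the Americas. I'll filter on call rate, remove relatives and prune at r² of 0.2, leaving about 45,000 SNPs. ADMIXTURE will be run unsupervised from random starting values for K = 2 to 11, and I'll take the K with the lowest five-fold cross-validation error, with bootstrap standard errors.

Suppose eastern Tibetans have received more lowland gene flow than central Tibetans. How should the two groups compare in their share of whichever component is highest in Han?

ADMIXTURE fits each person as a mixture of inferred allele-frequency profiles. Lowland gene flow moves Tibetan frequencies towards those of lowlanders, so it should raise the Han-associated share, provided the donors were reasonably Han-like and the model separates that ancestry from highland ancestry.

If you got the wrong answer despite a clean cross-validation minimum and small bootstrap errors, I would work back to how the components were defined. The chosen K might spend its components on continental differences and leave Han and Tibetans sharing one, with both Tibetan groups near its ceiling. Cross-validation measures prediction, and the bootstrap measures precision around the fitted solution, so neither would flag this. However, Han and Tibetan differentiation, at an FST of roughly 0.01, is readily detectable with 45,000 SNPs and dozens of people on each side. Running up to K = 11 leaves room for that split, so this failure is unlikely, and it would be obvious in the bar plot.

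The other possibility is that a drifted group or a local optimum gives eastern Tibetans their own component, absorbing their lowland ancestry. Erasing the contrast would take strong drift or substantial family structure. You are removing relatives, and nothing here suggests such an isolate. Comparing seeds and neighbouring K values will more likely change the percentages than the ordering.

You should expect eastern Tibetans to carry a higher average share of the component that peaks in Han, and central Tibetans to carry less of it and more of the Tibetan-associated component, with some overlap between individuals. Treat those shares as relative measures of lowland affinity, since they are not literal percentages of ancestry from Han people.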